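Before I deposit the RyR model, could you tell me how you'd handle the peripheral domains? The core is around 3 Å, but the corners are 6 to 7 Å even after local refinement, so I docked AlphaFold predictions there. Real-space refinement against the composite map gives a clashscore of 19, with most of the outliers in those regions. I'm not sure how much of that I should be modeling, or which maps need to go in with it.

I'd keep the peripheral domains wherever the density fixes their position and orientation, but model them only as rigid bodies. At 6 to 7 Å you can place folds and helices, but not side chains, and freely refining those is probably causing your clashes.

Trim the predictions of residues with pLDDT below about 70, split them at hinges using the PAE plot, and fit each piece into its local map filtered to the local resolution. Check the placements against RyR domain crystal structures where available. Delete unsupported loops and linkers, and omit any domain whose orientation is ambiguous. I'd truncate side chains to C-beta there while keeping the true residue names. Retaining them is also acceptable if they're tightly restrained, but users may overinterpret them.

In Phenix, refine the core normally and give the corners rigid-body and B-factor refinement only. Fix junctions and interfaces in ISOLDE with reference restraints before truncating, since it needs complete residues. Then validate the full tetramer to catch clashes between subunits. Aim for a clashscore below 10, ideally near 5. Truncation lowers the score by itself, so inspect any remaining backbone overlaps, which usually mean a misplaced domain.

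Deposit the composite as the primary map, labeled as such, with the consensus and each local refinement as separate, linked EMDB entries. Each of those should have its unfiltered half maps, mask and FSC curve, and ideally both sharpened and unsharpened maps. Quote resolutions from those reconstructions, and report model fit against them too, because composite seams and scaling can distort the statistics. Confirm that the model and maps overlay with the same calibrated pixel size, then run the wwPDB validation server before submitting.

Finally, list the docked residue ranges in the entry and methods, with their source and local resolution. A supplementary table with per-domain Q-scores or correlations will show readers which parts they can trust at residue level.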